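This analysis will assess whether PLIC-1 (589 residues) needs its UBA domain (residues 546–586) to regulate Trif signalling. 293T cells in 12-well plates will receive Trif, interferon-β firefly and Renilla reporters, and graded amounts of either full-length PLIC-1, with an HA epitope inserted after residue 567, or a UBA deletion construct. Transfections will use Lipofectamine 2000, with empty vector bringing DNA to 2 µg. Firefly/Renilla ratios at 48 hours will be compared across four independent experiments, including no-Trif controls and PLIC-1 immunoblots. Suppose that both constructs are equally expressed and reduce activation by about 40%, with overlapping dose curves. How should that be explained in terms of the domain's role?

I need the two constructs to differ in having a working UBA domain, so I check the tag position. Residue 567 is the 22nd of the domain's 41 residues, probably within the middle helix of its compact three-helix bundle. HA adds nine residues, including two prolines. I would roughly estimate the fold's stability at only a few kcal/mol, and breaking a helix could easily cost that much. The tag therefore probably destroys ubiquitin binding, while the remaining 93% of the protein could still give a normal immunoblot.

Could saturation hide a difference instead? Overexpression for 48 hours might exhaust a partner, but overlap across graded doses makes that less likely, provided the low doses are submaximal. With 60% of activation remaining, the reporter also has room to fall.

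I would explain the matching curves as most likely a comparison of two UBA-defective proteins. They suggest that about 40% inhibition is possible without the domain, but cannot show that it contributes nothing, because intact PLIC-1 might inhibit much more or behave differently. I would repeat the titration with untagged or N-terminally tagged wild type and a matched deletion, confirming ubiquitin binding by pull-down.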